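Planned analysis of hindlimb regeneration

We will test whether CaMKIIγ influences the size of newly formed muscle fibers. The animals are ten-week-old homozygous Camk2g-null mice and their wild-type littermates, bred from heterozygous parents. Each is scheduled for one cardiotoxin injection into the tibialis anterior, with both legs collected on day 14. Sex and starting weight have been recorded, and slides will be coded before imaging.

The single-injury design will be retained. A preparatory injury is useful when a gene is deleted in quiescent satellite cells that already contain long-lived protein. These mice inherited two null alleles and have never made functional CaMKIIγ, so nothing needs depleting.

We will measure centrally nucleated fibers over entire day-14 sections and compare per-mouse mean areas between genotypes, adjusting for sex and reporting a confidence interval. Uninjured legs will reveal any underlying size difference. Conclusions will concern loss of the gene throughout the body.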